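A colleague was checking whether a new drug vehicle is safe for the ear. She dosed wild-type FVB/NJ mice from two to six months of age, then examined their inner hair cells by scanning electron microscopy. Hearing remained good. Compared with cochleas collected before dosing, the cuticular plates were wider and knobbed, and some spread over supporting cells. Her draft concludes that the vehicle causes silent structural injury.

Comparing the endpoint with a pretreatment baseline is routine, but it credits the vehicle with everything that happened over four months. Untreated FVB/NJ mice can acquire larger, knobbed plates by about four months of age, and overhanging plates by six. They can hear well throughout, so good hearing gives no reason to expect the baseline shape.

The essential addition is an untreated six-month group from her colony. She should photograph matching cochlear positions at one angle, measure apical area, count knobs separately, and set her damage criteria from that group. This also checks whether her mice show the change at all, since the evidence for it comes from a single colony.

She can then compare the fraction of cells exceeding those criteria in each group. Doubtful bulges need radial sections for transmission microscopy, since a surface image cannot show whether the plate beneath is intact. Dense, homogeneous material supports normal aging, whereas breaks or displacement toward the cell edge support injury. Until then, the draft's conclusion is unsupported.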